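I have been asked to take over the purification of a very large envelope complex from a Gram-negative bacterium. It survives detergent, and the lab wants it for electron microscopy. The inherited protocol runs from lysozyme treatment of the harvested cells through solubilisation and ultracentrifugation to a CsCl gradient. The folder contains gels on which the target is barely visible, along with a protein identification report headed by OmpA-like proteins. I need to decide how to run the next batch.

My first impulse is to add a purification step, but why are small proteins coming down with something this big? They all bind peptidoglycan. If the enzyme had poor access in intact cells, scraps of wall could be bundling them into particles that follow my target through every spin. I need to cut those scraps up, and that should be easiest after the membranes are gone.

So I will start with 1% dodecyl maltoside, clear the lysate, and pellet at 140,000 × g for 40 minutes. That pellet goes into 50 mM Tris pH 7.5, 500 mM NaCl, 1% dodecyl maltoside, 5 mM EDTA and protease inhibitors, with lysozyme at 0.5 mg/mL, for 15 minutes at 37 °C. Then I must pellet again before the gradient, because that spin removes whatever has been released. I will save its supernatant to look for the OmpA-like bands.

The explanation is only an inference, and the benefit may not carry across species. I will put half the cells through the inherited protocol and compare the gels.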